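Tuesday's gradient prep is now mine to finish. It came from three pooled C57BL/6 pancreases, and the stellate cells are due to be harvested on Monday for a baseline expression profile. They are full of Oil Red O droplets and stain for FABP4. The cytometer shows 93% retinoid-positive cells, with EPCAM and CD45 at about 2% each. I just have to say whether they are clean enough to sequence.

I cannot tell yet, because mesothelial cells would slip past all of those readouts. They might be a third of my dish, though the evidence is too scant to predict it. On Monday I will count GPM6A-positive mesothelium and SCA1-positive fibroblasts against total nuclei, backed by qPCR for Msln, Upk1b and Dpt. If mesothelium is more than a few percent, I will gate out F4/80, CD31 and CD45 and collect cells positive for both retinoid and SCA1. The RNA goes off once retesting shows mesothelial markers depleted and Dpt retained.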